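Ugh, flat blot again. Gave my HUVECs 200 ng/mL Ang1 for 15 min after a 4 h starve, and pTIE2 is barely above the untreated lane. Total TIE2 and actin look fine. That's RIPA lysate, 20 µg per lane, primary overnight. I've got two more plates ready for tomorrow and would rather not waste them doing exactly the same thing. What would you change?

My first change would be the phosphatase protection, because TIE2 loses its phosphate very quickly during harvest. Add fresh, activated sodium orthovanadate at 1 to 2 mM to both the RIPA and an ice-cold PBS rinse, then lyse immediately on ice. If you already use a cocktail, check that it covers tyrosine phosphatases.

I'd also immunoprecipitate, since endogenous pTIE2 is often hard to see in 20 µg of lysate. Pull down TIE2 from about 500 µg, or as much as you can get, blot with a general phosphotyrosine antibody such as 4G10, and reprobe for TIE2. Block in 5% BSA in TBST rather than milk.

The other main suspect is the Ang1, which needs to be multimeric and tolerates freezing and thawing poorly. Your dose and timing are reasonable, but use a fresh aliquot and go to 400 to 500 ng/mL for this test. If it's His-tagged, check whether the datasheet's activity assay used a cross-linking antibody. Borrow COMP-Ang1 if you can, as it's a more dependable agonist.

Before using the plates, run today's leftover lysate for pAKT Ser473 and total AKT. A clear rise means the ligand works and the trouble is in preserving or detecting pTIE2. If AKT is flat too, suspect the ligand or cells, and feed the plates while you get fresh Ang1.

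Tomorrow, use one plate untreated and one with Ang1 for 15 minutes, both fully confluent and starved in 0.5% serum without growth supplements. Save some lysate for pAKT and immunoprecipitate the rest. If you have a spare well, 10 minutes of freshly made 100 µM pervanadate gives you a positive control for detection. Should that light up while fresh Ang1 does nothing, try another ligand lot and HUVECs at passage five or below.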